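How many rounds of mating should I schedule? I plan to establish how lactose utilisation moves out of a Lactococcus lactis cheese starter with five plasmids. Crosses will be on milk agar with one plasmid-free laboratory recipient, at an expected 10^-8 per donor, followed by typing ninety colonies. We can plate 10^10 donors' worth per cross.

Best answer: You shouldn't run short of colonies, at roughly a hundred per cross.

Your timetable does assume that one host gives a fair picture of an exceptional event. Such events can involve several kinds of DNA rearrangement, and a given host may reveal just one. You could finish on time, report that the lactose genes travel by fusion, and miss another route entirely.

Recipient choice can have this effect in enteric bacteria, even among recA⁻ E. coli. Reports conflict and the cause is unknown, so check whether it applies to your starter.

Book two rounds. In the first, cross four independent donor cultures with three counterselectable, lactose-negative laboratory recipients of different lineages. Type thirty colonies from each for the lactose genes and every replicon, compare plasmid digests with the donor's, and keep the tallies apart. Leave time to transform each product into one plasmid-free host. In the second round, mate those into a common recipient and the original one. Much higher frequencies would suggest that rearrangement was the bottleneck.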